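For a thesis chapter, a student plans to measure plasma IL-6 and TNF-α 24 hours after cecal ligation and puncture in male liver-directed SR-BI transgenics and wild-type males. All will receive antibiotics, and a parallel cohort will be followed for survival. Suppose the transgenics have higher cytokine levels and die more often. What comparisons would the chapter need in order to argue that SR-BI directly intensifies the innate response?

A plasma cytokine level reflects both the signals that drive its production and those that restrain it, including corticosterone. The design follows from that balance.

First, a genotype difference can be assigned to the driving signals only if restraint is comparable. Here it is not. These males have nearly lipid-free adrenal cortices at rest, with negligible local transgene expression, and their septic corticosterone is roughly 40% below normal.

Second, the hormone still rises from baseline, so a before-and-after measurement hides the deficit. The student must compare serum corticosterone with wild-type males at 24 hours, at the same time of day. A clearly lower value signals a possible confound.

Third, learning whether steroid supply affects the outcome requires supplying steroids. Use 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate, delivered subcutaneously in 20 mL/kg saline with 3% dimethyl sulfoxide immediately after the operation. Continue at half doses daily for four days.

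Fourth, treatment acts on controls too. Let W and T be wild-type and transgenic survival, with s marking steroids and v marking vehicle. The gap shrinks by

(Wv − Tv) − (Ws − Ts) = (Ts − Tv) + (Wv − Ws).

The first term on the right is rescue, and the second is harm to controls. Either narrows the gap, and separating them takes all four groups. This is the step that matters most. Hydrocortisone at a dose that saves adrenal-specific SR-BI knockouts lowers their control littermates' sepsis survival. The combined regimen's effect on wild-type mice is not established, which calls for a small pilot.

Finally, steroids would also damp any inflammation driven directly by the transgene, so falling cytokines and better survival would not prove a solely adrenal origin.

The student should therefore organize the chapter around four groups, presenting corticosterone first and then each genotype's cytokines and survival relative to its own vehicle arm.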